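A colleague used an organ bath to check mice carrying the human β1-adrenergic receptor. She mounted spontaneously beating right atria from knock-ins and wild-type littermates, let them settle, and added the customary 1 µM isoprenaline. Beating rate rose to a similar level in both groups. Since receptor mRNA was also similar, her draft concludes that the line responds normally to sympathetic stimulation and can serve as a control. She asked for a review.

The experiment shows that the atria can reach a normal maximum, but leaves their sensitivity untested. Isoprenaline at 1 µM is far above its half-maximal concentration, EC50. Switching to a saturating concentration of the natural transmitter would leave the same gap.

Under the simple model response = maximum × concentration/(concentration + EC50), a tenfold potency loss gives 91% of maximum against a normal 99% at 100 times the wild-type EC50. At about three times EC50, it gives roughly 25% against 75%. In general, a k-fold loss is clearest at √k times EC50.

I recommend these steps.

1. Use noradrenaline, which the animal's sympathetic nerves release. A synthetic agonist may not share its potency differences.

2. Compare both receptors in cells at matched expression, ideally by measuring G protein activation directly, to estimate any shift.

3. Apply threefold concentration steps to wild-type atria and find the lowest that reliably raises the rate. This choice matters most, and it must be made in this preparation.

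4. Expose atria of both genotypes to vehicle, that concentration and five times that concentration, keeping temperature and timing identical. The higher one is the positive control and separates lost potency from lost responsiveness.

5. Normalize to each atrium's resting rate and test the genotype-by-concentration interaction, allowing for repeated measurements.

6. Read a shortfall confined to the lower concentration as reduced sensitivity. If both fail, retest with isoprenaline and check receptor trafficking. Move up if wild-type tissue misses the lower concentration, and down if both genotypes are maximal throughout.

The receptor may well prove normal. Until these measurements are made, the draft should claim only that the maximal response to isoprenaline is preserved.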